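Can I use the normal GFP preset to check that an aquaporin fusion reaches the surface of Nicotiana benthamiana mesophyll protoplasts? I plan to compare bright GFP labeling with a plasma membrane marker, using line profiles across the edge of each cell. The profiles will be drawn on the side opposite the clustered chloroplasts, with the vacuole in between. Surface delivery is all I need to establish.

Yes, use the preset. Extra testing is needed when a green rim around a chloroplast is taken for envelope labeling, because the organelle can produce that rim itself. Your profiles cross bright signal on the far side of the cell, where chloroplast fluorescence cannot account for it.

Acquire GFP and the marker sequentially, avoid saturation, and include your ordinary negative control. Check that the two peaks coincide across a good number of intact cells. If they do, report plasma membrane localization.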